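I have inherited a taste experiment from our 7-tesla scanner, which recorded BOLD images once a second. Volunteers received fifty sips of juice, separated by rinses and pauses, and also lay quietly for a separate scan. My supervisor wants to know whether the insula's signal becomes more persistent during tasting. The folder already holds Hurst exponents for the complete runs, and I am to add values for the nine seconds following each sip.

I'll have to join those pieces, which will probably raise H towards the value for similarly chopped rest. Exceeding the stored exponents therefore wouldn't demonstrate a tasting effect. I need rest cut into nine-second pieces, shuffled and joined to the same total length. I'll run detrended fluctuation analysis on both series, fitting log fluctuation against log window size over the same straight, small-scale range. Then I'll subtract resting H from tasting H within each insular region. The rise isn't assured with our timing, so I'll measure that too.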